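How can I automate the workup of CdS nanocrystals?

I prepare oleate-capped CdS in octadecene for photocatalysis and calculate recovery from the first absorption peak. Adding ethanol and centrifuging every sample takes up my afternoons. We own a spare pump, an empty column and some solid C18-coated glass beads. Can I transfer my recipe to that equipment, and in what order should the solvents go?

Recovery on those beads reflects how much particle-laden oil clings to them. Your ethanol recipe reduces that oil and makes aggregates with no grip of their own.

Introduce the crude with methanol instead, since it barely dissolves octadecene. Follow with two volumes of methanol, half a volume of ethanol for stronger extraction, and finally hexane to collect. One volume here is whatever washes out 99.5% of a dye injection. Trim the ethanol if particles appear downstream.

This is unproven for CdS, so confirm in a vial that your crude coats the beads under methanol.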